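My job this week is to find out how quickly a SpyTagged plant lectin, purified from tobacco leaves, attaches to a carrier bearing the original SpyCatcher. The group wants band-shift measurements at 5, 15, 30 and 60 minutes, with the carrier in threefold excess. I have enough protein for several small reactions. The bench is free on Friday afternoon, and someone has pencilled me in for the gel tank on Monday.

I need to move that booking so the gel runs the moment the samples are boiled. Left over the weekend, they may go on coupling even in SDS, possibly because some SpyCatcher refolds. My early points would have the most unreacted lectin left to convert, so attachment could look much faster than it is. Boiling again on Monday would not break the extra bonds.

I will start four reactions 60, 30, 15 and 5 minutes before a common finish. Then they all get SDS buffer, five minutes at 95 °C and immediate electrophoresis. For each lane, I will divide the unshifted lectin intensity by that of an equally loaded unreacted control and subtract the result from one.

This behaviour is not well characterised, so I can test it cheaply by keeping part of the five-minute sample until Monday and comparing it with Friday's value. I will also store a mixture of separately boiled partners, since any conjugate there must have arisen after denaturation. The curve I hand over will come from Friday's gel.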